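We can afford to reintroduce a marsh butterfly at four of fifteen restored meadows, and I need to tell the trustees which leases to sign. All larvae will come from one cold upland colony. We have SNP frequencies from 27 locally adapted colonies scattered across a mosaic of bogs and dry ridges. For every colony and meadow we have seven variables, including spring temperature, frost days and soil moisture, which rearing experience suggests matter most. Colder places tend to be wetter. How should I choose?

Shortlist the meadows by geometric genomic offset, estimating each variable's effects separately. A single model containing all seven would struggle to apportion effects among correlated variables with only 27 colonies. Its noise can spoil your shortlist more than the double-counting in separate fits does.

1. Standardize the colony environments, X, and put the meadows on that scale.
2. Choose K latent factors from a PCA of the frequencies, Y, keeping every SNP that passes quality and frequency filters.
3. For each variable k, fit a latent factor mixed model in LEA with `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B`.
4. Bind the results into B, with L SNP rows and seven columns.
5. Score each meadow as dᵀBᵀBd/L, where d holds its environmental differences from the donor colony. Favor the four lowest.

This advantage is unvalidated in the field, so before signing, rerun without each colony in turn and compare with squared Euclidean environmental distance. Lease the consistent leaders first, and tell the trustees that the scores are not survival probabilities.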